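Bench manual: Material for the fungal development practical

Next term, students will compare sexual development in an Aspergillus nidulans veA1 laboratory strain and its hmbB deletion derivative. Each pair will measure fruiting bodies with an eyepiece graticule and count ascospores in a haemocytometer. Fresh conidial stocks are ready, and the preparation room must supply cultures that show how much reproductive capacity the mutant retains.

1. **Start four weeks ahead, adding two- and six-week sets.** Mutant spores become abundant at four to six weeks, although viability dwindles to about zero meanwhile.
2. **Fill 9 cm dishes with 40–45 mL of complete agar and never seal them.** The mutant apparently needs moderate oxygen restriction. Tighter restriction does not help it.
3. **Point-inoculate both strains and grow at 37 °C in darkness.** Leave free colony edges, avoid airtight containers and check for drying during the long incubation.
4. **Also supply taped and standard-depth unsealed cultures.** These give tiny, almost empty mutant bodies despite a fertile parent. Evidence for the best depth is slim, so rehearse this comparison.
5. **Direct students to the colony rim.** The few full-sized bodies lie there and should be tallied separately from miniatures.
6. **Have them measure and crush ten or more cleaned bodies singly.** Microscopy distinguishes spores from reddish debris.
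7. **Spread 100,000 or more mutant spores, because most are dead.** Percentage viability equals 100 × colonies / spores spread.
8. **Label results with volume, closure, age and position,** since fertility depends on all four.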